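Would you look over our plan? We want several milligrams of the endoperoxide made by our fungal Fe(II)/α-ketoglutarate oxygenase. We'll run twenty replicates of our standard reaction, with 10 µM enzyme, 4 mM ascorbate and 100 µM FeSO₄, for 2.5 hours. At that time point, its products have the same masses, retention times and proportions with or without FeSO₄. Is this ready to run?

I always pause when a breakable product shares a tube with spare catalyst, because a second reaction can undo the first. In this enzyme family, a supplement can exchange an endoperoxide for an equally heavy isomer, probably through O–O cleavage by free iron. That is why a new enzyme is first tried with just its copurified metal.

For this to affect you, adding iron would have to change the product profile. Yours is the same either way, in retention time as well as mass, and replicates keep those conditions unchanged. Ordinary supplementation is therefore fine. Run all twenty with 100 µM FeSO₄ for the planned 2.5 hours, combine them, and purify as usual.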